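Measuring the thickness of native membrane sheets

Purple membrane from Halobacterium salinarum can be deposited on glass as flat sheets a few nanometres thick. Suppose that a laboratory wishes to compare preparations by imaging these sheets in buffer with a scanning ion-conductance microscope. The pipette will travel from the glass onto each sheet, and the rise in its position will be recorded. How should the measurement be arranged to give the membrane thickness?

A step between differently charged surfaces can have an apparent height that depends on pipette bias. This occurs with gel-phase lipid bilayers on mica, even in 150 mM NaCl, and is a risk to check for purple membrane on glass. Averaging opposite polarities is no remedy, since a 5 nm lipid bilayer can average near 3 or 9 nm, depending on the lipid.

Image one edge at +100, −100 and then +100 mV, allowing 2–5 minutes after each change. Include stacked sheets if possible. A reversible shift confined to the glass-to-membrane step indicates a charge artifact, whereas a reading that does not return suggests drift or an altered sample. Matching readings may both be low.

Take thickness from a step between stacked sheets only if they expose the same face, because the offset cancels between identical surfaces. The two faces of purple membrane differ. Where orientation is unknown, use atomic force microscopy in the imaging buffer at about 100 pN, and compare with the expected molecular height, since charge can affect that instrument too.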